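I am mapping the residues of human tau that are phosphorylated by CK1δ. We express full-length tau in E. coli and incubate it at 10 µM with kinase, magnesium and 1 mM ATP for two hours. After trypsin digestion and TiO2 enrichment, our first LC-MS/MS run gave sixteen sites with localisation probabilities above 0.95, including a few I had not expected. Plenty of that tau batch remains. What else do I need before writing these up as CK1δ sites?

You need to see what that tau gives with ATP and no CK1δ. At present you have sixteen detected sites of unknown origin. Recombinant protein from E. coli is not guaranteed to be free of phosphate, and TiO2 concentrates very small amounts. Background can approach half of the identified sites, although results from different groups conflict and only your own controls will give the figure for this batch.

First, set up a minimum of three complete reactions and three lacking CK1δ. This matters more than anything below. Background identifications are erratic, so a single kinase-free sample could easily miss half of them. Add a fixed quantity of β-casein to each tube before trypsin, and use the same enrichment, gradient and search for all. Run the controls ahead of the kinase samples, or put blanks between them.

Second, record how many replicates of each condition contain each site, counting missed-cleavage and multiply phosphorylated peptides toward the residues they cover.

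Third, extract ion chromatograms for those peptides across all runs, including the ones with no matching spectrum. Express the areas relative to the casein phosphopeptides, and weigh each plus-to-minus kinase ratio against the spread of the replicates.

Fourth, sort the residues. Consistent detection with CK1δ and no control signal means kinase-dependent. Signal in both, seemingly higher with CK1δ, means possible until the areas confirm it. No change means no assignment. Publish the control columns as well, and do not discard a residue merely because someone else saw it as background.

Fifth, verify the sites central to your paper through [γ-32P]ATP labelling of wild-type tau and alanine variants, with tau-only and CK1δ-only reactions. Use inactive CK1δ to probe for contaminating enzymes and a no-ATP incubation to look for phosphate already present.

Last, inspect coverage and probe missing regions with phospho-specific antibodies, since even a second protease may not recover every target. Site preference would require occupancy data, and relevance to neurons would require experiments in them.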